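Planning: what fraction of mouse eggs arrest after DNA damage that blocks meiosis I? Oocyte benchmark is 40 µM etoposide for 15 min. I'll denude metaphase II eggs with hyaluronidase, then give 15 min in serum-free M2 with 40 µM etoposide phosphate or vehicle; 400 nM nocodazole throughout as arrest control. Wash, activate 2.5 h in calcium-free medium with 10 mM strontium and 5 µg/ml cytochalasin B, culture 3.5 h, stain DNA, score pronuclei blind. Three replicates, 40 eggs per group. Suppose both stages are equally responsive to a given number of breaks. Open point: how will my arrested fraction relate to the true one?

I need equal damage at both stages, so I first wonder whether eggs admit etoposide less readily than oocytes. It crosses membranes passively, and both cells have a similar size and a porous zona, so I doubt there is a large difference.

But the benchmark uses etoposide, and this plan uses etoposide phosphate. That is a charged prodrug, which enters cells poorly and needs dephosphorylation to poison topoisomerase II effectively. Plasma phosphatases do this in patients. Here I have no serum, no cumulus cells and only 15 minutes before washing. Egg surface phosphatases might convert a little, but matching the benchmark would require almost complete, immediate conversion, which is implausible. Nocodazole would still arrest the eggs, showing that the checkpoint works without revealing that the damage was missing.

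I therefore expect most treated eggs to form pronuclei, much like vehicle controls. The arrested fraction will underestimate any real arrest and could falsely suggest that eggs ignore damage. I would use etoposide itself at 40 µM for 15 minutes with matched DMSO, confirm meiosis I arrest with the same stock, and compare γH2AX staining at both stages.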